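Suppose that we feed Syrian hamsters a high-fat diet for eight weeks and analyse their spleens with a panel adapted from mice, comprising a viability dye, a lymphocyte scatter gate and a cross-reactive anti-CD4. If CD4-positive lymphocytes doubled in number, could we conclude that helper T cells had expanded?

One antigen is naming a lineage in a species for which the rule wasn't made. Cells overlooked when a marker was validated can join the count and lend it their behaviour. When rat fat stromal cells are reprogrammed toward myelin-forming cells, for instance, incompletely converted cells display the marker O4 and exaggerate success.

Here, growth of any other CD4-bearing population would be credited to T cells. There is a known candidate: in rats, though not mice, most splenic marginal zone B cells carry CD4, nearly half as brightly as T cells. For hamsters this is only a suspicion. Add CD3 and a B-cell marker, both validated in hamsters, and examine everything in the CD4 gate in both diet groups. Claim expansion only if the CD3-positive, CD4-positive count rises.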